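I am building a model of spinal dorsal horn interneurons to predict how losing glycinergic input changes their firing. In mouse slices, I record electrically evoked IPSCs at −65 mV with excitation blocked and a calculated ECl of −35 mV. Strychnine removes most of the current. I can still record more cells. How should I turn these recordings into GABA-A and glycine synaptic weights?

Your weights are conductances, so they depend on each component's driving force. GABA-A and glycine IPSCs can reverse 10–15 mV apart and up to about 30 mV negative to calculated ECl. At −65 mV, a substantial GABA conductance could pass almost no current, and your model would then exaggerate the effect of losing glycine. Evidence for these offsets is mixed, so measure them in each new cell.

1. Using caesium and QX-314 internally, evoke IPSCs during steps from −105 to +15 mV. Repeat in strychnine, then add gabazine to confirm complete block.
2. Subtract the baseline and average over a fixed window.
3. Correct voltages for junction potential and uncompensated series resistance.
4. Fit splines to current against voltage. The strychnine curve represents GABA-A, and control minus strychnine at matched voltages represents glycine.
5. Give each model synapse its own reversal, from the zero crossing, and scale its mean conductance over that window to the slope at −60 mV.

Somatic slopes can underestimate distal synapses, so also test larger weights in the model.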